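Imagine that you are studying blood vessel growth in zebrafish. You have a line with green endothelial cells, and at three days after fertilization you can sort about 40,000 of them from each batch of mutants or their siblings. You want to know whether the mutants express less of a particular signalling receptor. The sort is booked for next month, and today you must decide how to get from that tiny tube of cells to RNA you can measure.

When you lyse those cells, each releases its genome along with its RNA. Whatever DNA reaches the final tube can amplify too, making the receptor look more highly expressed than it is.

Now, you might expect an enzyme to be the surest cure. Yet RNAqueous Micro's own DNase can leave appreciable DNA, and a further digest may not get it all. With small samples, RNeasy Plus Micro leaves very little after just its gDNA Eliminator column. Start there, but remember that this is a thinly supported default between two kits, and no law about columns.

How would you check? Make around five preparations with the removal step and five without, and digest half of each with a heat-labile double-strand-specific DNase. Skip reverse transcription and put 2 ng into qPCR, with no-template controls. Target a reference gene, using primers that recognize genomic DNA, and a multicopy repeat, which gives you far more chances to catch a remnant. In each assay, about 2^(Cq untreated − Cq treated) remains.

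A weak repeat alone means traces, so you may carry on. If the gene appears as well, digest and test again.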